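Does a weak signal mean that little arrived? Users who stain microglia, the brain's scavenger cells, for ingested tau often assume so. However, antibodies that promote clearance can reduce the staining, probably by accelerating breakdown, so choosing the brightest wells may select the poorest antibodies.

Users who count bacteria within macrophages face a related difficulty. An isolate that frequently leaves its host alive dies in the surrounding gentamicin and is recorded as a poor survivor. Both assays measure a remainder, which is hard to interpret without knowing what was removed, and how.

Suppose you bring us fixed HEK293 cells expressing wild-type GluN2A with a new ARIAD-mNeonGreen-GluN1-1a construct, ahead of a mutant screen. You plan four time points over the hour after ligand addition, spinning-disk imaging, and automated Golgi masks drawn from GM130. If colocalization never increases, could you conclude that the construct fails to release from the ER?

Our masks also measure a remainder. Receptors can move out of the Golgi much as tau is cleared from microglia or bacteria quit macrophages. The images could therefore understate export and lead you to rebuild a working construct. Unlike digested tau, though, exported receptors remain available for staining at their destination.

GluN1/GluN2A can reach the surface by 60 minutes without ever visibly concentrating in the GM130 region, while GluN1/GluN3A concentrates there at 30 minutes. It is not known whether this reflects rapid passage, another route or a small exported fraction. Other laboratories' results are mixed, so please check your own cells.

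Bring GluN1/GluN3A samples fixed at 0 and 30 minutes, plus your receptor after 60 minutes with and without 1 µM ligand. Stain the latter pair unpermeabilized, using anti-mNeonGreen and a spectrally distinct secondary. If the control shows Golgi enrichment and your receptor shows ligand-dependent surface staining, release worked, and you should screen your mutants by surface signal at 60 minutes.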